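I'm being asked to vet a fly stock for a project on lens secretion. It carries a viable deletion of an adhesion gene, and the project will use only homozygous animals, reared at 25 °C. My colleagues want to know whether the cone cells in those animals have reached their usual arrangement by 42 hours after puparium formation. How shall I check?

An adhesion protein missing from every cell brings a familiar trap to mind. Intercalation can look normal after even loss and fail after patchy loss, probably because junctions respond to relative adhesion. To declare this protein uninvolved, I would need mosaics scored by position, surrounding cells included.

But the question concerns the arrangement in homozygotes, the only animals the project will use. Even severe defects in mixed clusters couldn't change that answer.

I'll simply dissect homozygotes and wild-type controls at 42 hours, at the project's temperature, stain the junctions, and count quartets with a polar-equatorial contact in several animals of each kind. If the counts match, I'll report that intercalation is complete by that age when all cells lack the protein.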